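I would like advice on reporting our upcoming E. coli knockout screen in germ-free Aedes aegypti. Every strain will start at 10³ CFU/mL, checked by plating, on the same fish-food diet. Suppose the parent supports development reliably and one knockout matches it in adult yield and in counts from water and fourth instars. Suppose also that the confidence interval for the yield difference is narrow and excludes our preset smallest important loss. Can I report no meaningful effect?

Adult yield can depend on how many bacteria are added at the outset. Fatty acid degradation mutants match their parent at about 10⁸ CFU/mL while falling short from small inocula, so a negative result from a heavy dose alone needs following up.

Your screen already starts at a verified 10³ CFU/mL, so there is no heavy inoculum to conceal a defect. The matching counts would show normal colonisation, and the interval would exclude a loss you care about. Give that interval and report no meaningful effect at this dose on this diet.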